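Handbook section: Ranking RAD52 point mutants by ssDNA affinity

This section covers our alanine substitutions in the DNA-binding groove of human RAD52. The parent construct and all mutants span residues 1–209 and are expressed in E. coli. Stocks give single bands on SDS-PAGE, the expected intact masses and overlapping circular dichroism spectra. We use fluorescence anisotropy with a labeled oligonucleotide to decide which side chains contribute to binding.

1. Check the construct boundaries. Full-length RAD52 can contain open rings and more weakly binding closed rings, and C-terminal deletions can shift the balance. Such proteins need cation exchange and electron microscopy so that matching forms can be compared. Findings differ between labs, so check any longer construct you add. This panel ends at residue 209, and the isolated N-terminal domain forms only closed rings. Compare these stocks directly.

2. Measure each protein concentration afresh, because errors carry straight into the Kd. Use the same concentration units throughout.

3. Keep the probe well below the expected Kd where signal allows. Otherwise, the curve largely reflects how much DNA there is to fill.

4. Titrate parent and mutants together in one buffer, since salt and temperature affect affinity. Include probe-only wells for the baseline.

5. Read once the signal is steady, then fit the curves, allowing for protein depletion if necessary. Repeat with independent dilutions to estimate uncertainty.

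6. Report each Kd relative to the parent. Reproducible weakening in a folded mutant supports a contribution from that side chain.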